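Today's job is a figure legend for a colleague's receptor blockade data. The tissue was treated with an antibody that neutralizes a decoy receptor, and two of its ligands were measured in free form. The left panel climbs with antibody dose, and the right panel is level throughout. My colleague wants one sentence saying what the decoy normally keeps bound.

Before I explain that right panel, I need to know whether this antibody can dislodge that ligand. Releasing its neighbor proves nothing, even from an overlapping site. I'll preload immobilized receptor with each ligand separately, add antibody or isotype for about six hours with ligand held constant, then wash and measure what remains. After background subtraction, 1 − (antibody signal / isotype signal) gives the fraction displaced. Good displacement would point to a small pool or quick clearance. Without it, my legend must say that sequestration of this ligand is unresolved.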